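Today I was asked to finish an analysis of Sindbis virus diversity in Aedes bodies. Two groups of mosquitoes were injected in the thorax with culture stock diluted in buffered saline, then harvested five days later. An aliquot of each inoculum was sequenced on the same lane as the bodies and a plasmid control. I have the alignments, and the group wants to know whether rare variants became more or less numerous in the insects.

Normally I would treat the input library as the starting population and compare the bodies directly with it. The weakness is that the input may have errors of its own despite sharing a lane. That matters with artificial bloodmeals, where some batches acquire surplus low-frequency G>U calls, probably through oxidation in blood, and make later diversity look depleted.

These inocula were stock in saline, though. They never touched blood, so that concern does not apply, and the ordinary comparison is appropriate. Removing G>U would throw away potentially real variation for no reason.

I will subsample to equal coverage, estimate background from the plasmid, and call each library independently under one threshold that retains rare variants above that background. I will count variants of every type over the same covered positions. Alongside the counts, I will average 1 − Σp² across those positions, with p standing for each allele's frequency. Each mosquito gets compared with its own inoculum, and I will show the two injection groups separately.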